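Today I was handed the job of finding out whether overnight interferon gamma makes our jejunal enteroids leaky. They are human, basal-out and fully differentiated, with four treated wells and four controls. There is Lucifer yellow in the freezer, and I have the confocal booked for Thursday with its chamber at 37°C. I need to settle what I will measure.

My instinct is to count glowing lumens, but apical pumps, probably BCRP, face inward here and could make my best enteroids glow. I need retention instead. I'll load with 100 µM dye for half an hour, keep calcium present, and track lumen/bath intensity for 90 minutes relative to its post-loading value. Then I'll give excess EDTA for 30 minutes. Only those that fill, hold and then fade count as intact, and never-filled ones stay undecided. The evidence is thin and other labs' findings vary, so I'll check tomorrow that our controls really load.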